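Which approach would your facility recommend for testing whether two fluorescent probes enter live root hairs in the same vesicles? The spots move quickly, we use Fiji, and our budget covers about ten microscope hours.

I would record both channels simultaneously in a single plane and count the spots that move together. Shared movement is much stronger evidence than a Pearson coefficient, which can be high simply because both probes occupy the same thin cytoplasm.

Use a spinning disk with two cameras or an image splitter if available. Otherwise, use a point scanner with a tight crop and line-sequential acquisition, which is also better if the probes bleed through. Avoid switching channels between frames, because vesicles move in the interval. Start with a 60x or 63x water objective, pixels near 100 nm and five to ten frames per second for 20 to 30 seconds.

Mount seedlings in growth medium with a spacer, let them recover, and choose growing hairs. Image just behind the crowded tip at about 5, 15 and 30 minutes after labelling. Early times matter most, since probes entering separately can meet in endosomes within minutes. Probes may also cross the wall at different rates, mimicking separate routes. If overlap is poor, load both together on ice for about 45 minutes to pause uptake while they diffuse in, then rinse cold, warm and compare at matched chase times. A mismatch that disappears was probably a staining effect. Root hairs may need a different loading time, and you should check that streaming and growth resume.

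In Fiji, detect spots with ComDet, pairing those within about 300 nm, and use TrackMate to confirm that pairs persist for at least five frames. Report the matched fraction for each probe, and estimate chance overlap by repeating the analysis with one channel offset by several seconds. Treat each seedling as a replicate.

Spend two hours on setup and controls: multicolour beads, unstained roots, each probe alone and, as a positive control, FM1-43 with FM4-64, corrected for bleed-through. Then book three two-hour sessions on separate days, aiming for four seedlings per session and three hairs per seedling. Keep two hours in reserve, and analyse the pilot before spending the rest.

If the spots are too crowded, or you need to see the entry event itself, use the reserve for variable-angle TIRF on hairs lying against the coverslip.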